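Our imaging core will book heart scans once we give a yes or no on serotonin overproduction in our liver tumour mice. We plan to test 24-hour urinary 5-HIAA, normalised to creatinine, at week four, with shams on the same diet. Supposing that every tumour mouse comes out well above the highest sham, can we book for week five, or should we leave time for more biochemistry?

You're reading production through a later conversion, and indirect tests can lose positives that don't complete the later step. A sighted tadpole, for instance, fails a pattern-following test if it doesn't swim. Similarly, mouse 5-HIAA can remain near control levels while serotonin is high and the right heart valves remodel, possibly because of another clearance route. Labs differ on this, so a flat result would call for checking urinary serotonin.

For that weakness to change your decision, though, you would need a negative or borderline result. It hides an excess and cannot manufacture one. In the outcome you describe, every animal is already positive, and any serotonin leaving by another route would only make the true overproduction larger.

With that result, tell the core yes, send them the 5-HIAA values, and book week five without further assays.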